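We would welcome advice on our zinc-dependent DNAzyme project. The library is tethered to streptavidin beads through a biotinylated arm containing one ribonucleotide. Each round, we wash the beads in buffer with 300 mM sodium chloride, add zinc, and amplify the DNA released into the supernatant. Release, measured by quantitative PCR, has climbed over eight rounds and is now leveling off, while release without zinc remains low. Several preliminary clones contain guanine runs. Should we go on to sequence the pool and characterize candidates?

Your signal arises when strands leave the beads, as they do when cleavage severs their tether. Amplifying those strands makes release climb over successive rounds.

Guanine runs and high salt are a concern when a selection collects a fast band from a urea gel, because intact strands can fold and travel with the shorter product. You both select and measure by bead release, so fast migration earns a sequence nothing. There is no reason to add desalting and hot loading to your rounds, or to restart.

Go ahead with the standard plan.

1. Sequence the current pool and a couple of earlier ones, then group the reads into families.
2. Rank the families by abundance and enrichment, keeping the guanine-rich ones on equal terms.
3. Synthesize leading representatives and measure release over time, with and without zinc.
4. Divide released DNA by the amount initially bound, and fit the time courses to compare rates.

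Take the fastest zinc-dependent candidates forward for routine cleavage-site mapping and metal selectivity measurements.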